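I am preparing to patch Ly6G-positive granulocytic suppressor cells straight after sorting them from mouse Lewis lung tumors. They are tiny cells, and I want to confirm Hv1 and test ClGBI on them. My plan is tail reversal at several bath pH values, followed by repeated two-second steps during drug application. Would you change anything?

Your plan is sound. Doubts about tails concern the monocytic subset, which has much lower current density. Yours are granulocytic cells, which give measurable reversals and tolerate repeated long steps despite their size.

Activate the current with a prepulse, return to a range of voltages, and find where the tail changes sign. Repeat at each bath pH, expecting about 40 mV per unit rather than the ideal 59. Then monitor block with your two-second steps. Since washout can take more than 30 sweeps, put the 200 µM ClGBI application last.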